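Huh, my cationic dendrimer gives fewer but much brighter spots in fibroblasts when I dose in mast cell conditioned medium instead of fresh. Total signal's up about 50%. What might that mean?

My best bet is that heparin or related proteoglycans released by the mast cells are clumping your cationic dendrimer. The clumps settle onto cells and deliver more dye per spot. Cells may endocytose them efficiently, so the extra 50% could be real uptake into endosomes, although it could also be stuck outside.

- Incubate dendrimer in both media without cells, then image. Spots only in conditioned medium indicate aggregation.
- Spin the dosing mix at 16,000 g for 10 minutes. Large aggregates should pellet, taking the bright spots with them.
- Pretreat conditioned medium with heparinase plus chondroitinase ABC, since mast cells make both glycan types. Restored fine spots would implicate them.

If nothing aggregates, pretreat fibroblasts with conditioned medium, wash and dose in fresh to test for altered endocytosis. Check a z-stack with a membrane stain before calling it increased uptake.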